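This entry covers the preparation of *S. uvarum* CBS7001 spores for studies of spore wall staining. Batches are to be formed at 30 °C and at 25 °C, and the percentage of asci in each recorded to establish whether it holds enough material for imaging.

1. Pregrow overnight in YPD at 25 °C, pellet, and resuspend in sterile water. Keep this preparation, because pregrowth and handling may contribute to the yield.
2. Spread on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. For this strain, 30 °C is near the upper limit, where liquid acetate can almost fail while plates work.
3. Incubate for ten days, then divide asci by asci plus unsporulated cells to obtain the efficiency.
4. Make the 25 °C batches on plates too, so that method is not confounded with temperature.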